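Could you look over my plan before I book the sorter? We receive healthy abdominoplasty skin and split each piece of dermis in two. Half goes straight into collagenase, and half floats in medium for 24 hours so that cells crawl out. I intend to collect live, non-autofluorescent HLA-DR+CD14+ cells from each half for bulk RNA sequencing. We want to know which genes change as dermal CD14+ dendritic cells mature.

Add CD1c to your panel and collect CD14+CD1c+ cells from both halves. Your present gate also captures CD1c− macrophages, which are released by collagenase but rarely crawl out. Their absence from the medium would look like genes switching off during maturation.

1. Digest with a type IV collagenase that you have tested on your markers.
2. Select live CD45+HLA-DR+CD3−CD19− singlets, then remove autofluorescent and XCR1+ events.
3. Draw the double-positive gate using separate fluorescence-minus-one controls for each half. Keep dim cells, because CD1c slips a little in culture.
4. Save the digest's CD14+CD1c− cells as a macrophage reference. If your downregulated genes resemble that profile, suspect contamination.
5. Verify maturation with CD80 and CD86, leaving both out of the gating.

Run a pilot first, since the target cells are scarce. Laboratories disagree about how cleanly these subsets separate, so use that pilot to digest the floated dermis too. CD14+CD1c− cells should still be inside it and rare in the medium. Also culture some freshly sorted ones for a day to see that they stay CD1c−.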